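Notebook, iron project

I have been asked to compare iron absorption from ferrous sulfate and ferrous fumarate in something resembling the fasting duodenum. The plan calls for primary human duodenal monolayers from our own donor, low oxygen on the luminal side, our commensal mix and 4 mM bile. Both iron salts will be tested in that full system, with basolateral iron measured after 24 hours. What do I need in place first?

Basolateral iron only reflects absorption if the epithelium is alive and tight, so I must settle the culture conditions first.

My habit would be to find a harmless bile dose and then introduce bacteria. That could cost me the model. Low-oxygen duodenal co-cultures can lose most of their cells to 4 mM bile alone, and their barrier to commensals alone, yet remain intact with both. I could end up weakening the bile needlessly and measuring iron in a less realistic fluid.

I can't assume our donor and strains will show the same protection, so I'll spend one plate on it. I'll cross 0 and 4 mM bile with the presence and absence of bacteria, in triplicate, at our final oxygen setting. The combined wells get both at once. At 24 hours I'll read Lucifer Yellow permeability and live/dead staining, since dead layers can pass visual inspection.

If the combined wells are worse than untreated ones, I'll try 0, 2, 4 and 8 mM in colonized wells and take the passing dose nearest 4 mM. If they match, the iron comparison goes ahead at 4 mM, even with both single-ingredient controls ruined.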